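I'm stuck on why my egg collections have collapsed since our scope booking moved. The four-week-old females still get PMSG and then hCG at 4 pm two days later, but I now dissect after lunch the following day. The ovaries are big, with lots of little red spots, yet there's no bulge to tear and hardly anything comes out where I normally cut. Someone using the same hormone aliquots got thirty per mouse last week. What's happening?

You're almost certainly collecting too late. After lunch is about 21 to 22 hours after hCG, and the usual window is 13 to 16. The red spots are ovulation sites, so the hormones worked, but by then the cumulus is dispersing, the ampulla has deflated and the eggs are moving down the oviduct.

Keep hCG at 4 pm and dissect by 7 or 8 am on any stereomicroscope you can borrow. For a 1 pm collection, you would need hCG at about 10 pm, with PMSG 46 to 48 hours earlier. That risks the females' own LH surge coming first, so a shifted light cycle, with a week or two to acclimatise, is the more reliable way to make afternoons work.

If you only need counts, keep your slot and flush. Remove the whole oviduct with a stub of uterus, insert a blunted 30 to 32G needle into the infundibulum, and push through about 0.1 mL of M2. Alternatively, shred the entire oviduct in a small drop. Let things settle and search the bottom for single, nearly bare eggs, which would confirm the explanation.

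For IVF or spindle work, change the timing, because eggs this old fertilise poorly and often activate or fragment.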